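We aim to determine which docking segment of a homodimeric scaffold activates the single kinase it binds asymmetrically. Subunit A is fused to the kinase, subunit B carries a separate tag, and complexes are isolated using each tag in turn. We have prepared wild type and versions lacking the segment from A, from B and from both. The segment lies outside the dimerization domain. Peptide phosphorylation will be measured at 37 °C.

Eligibility will be settled before rates are interpreted. Each preparation will undergo size exclusion with multiangle light scattering at 37 °C in kinase buffer. It will qualify only if it remains a single species with the mass of one fusion plus one B chain. Free B dimers or assemblies near twice that mass will disqualify it.

This rule matters most for the deletion in A. Docking onto the kinase may be what keeps B in the complex, and isolation through two tags cannot guarantee that B stays afterward. Escaped B would form wild-type scaffold that could activate kinase in trans, making an essential segment appear unnecessary.

For qualifying constructs, retained activity will be calculated as (single deletion − double deletion)/(wild type − double deletion), provided both references also qualify. Kinase alone and unfused mixtures will serve as controls.

Disqualified preparations will be reported as mixtures. Their high rates will not establish dispensability, and their low rates may simply reflect disassembly. If the B deletion is intact and fully active, we will conclude that A's segment suffices.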